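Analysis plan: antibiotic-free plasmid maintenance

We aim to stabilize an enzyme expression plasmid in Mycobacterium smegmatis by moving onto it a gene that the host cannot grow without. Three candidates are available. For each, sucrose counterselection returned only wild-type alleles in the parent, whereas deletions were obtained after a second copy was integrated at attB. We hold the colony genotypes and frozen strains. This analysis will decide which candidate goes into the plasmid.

Colony genotypes alone will not qualify a candidate. Allelic exchange can miss viable mutants, and a dispensable gene would let plasmid-free cells grow.

In each deleted strain, we will replace the attB copy with a differently marked empty vector, using the gene-carrying version as a parallel control. We will select only the incoming marker on expression medium, verify loss of the resident marker and gene, and compare swaps per microgram. Candidates advance if only the control swaps in. Comparable yields disqualify a candidate, and failure of both leaves it unresolved.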